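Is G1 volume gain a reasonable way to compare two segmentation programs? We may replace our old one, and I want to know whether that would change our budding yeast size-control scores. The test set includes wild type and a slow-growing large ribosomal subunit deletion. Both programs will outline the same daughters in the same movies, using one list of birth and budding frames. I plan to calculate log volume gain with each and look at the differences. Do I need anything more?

Your plan is sound.

Volume gain causes trouble when it is used to infer altered size control between cells growing at different rates. Under exponential growth, log gain is specific growth rate times G1 duration. Wild-type daughters of equal birth size take about equally long to bud, on average, in media with doubling times from 86 to 124 minutes, and large-subunit deletions show that pattern too. They gain less because they grow slowly, which can pass for loss of a G1/S inhibitor. For that biological question you would compare minutes in G1 at matched birth size.

You, however, are measuring each cell twice from identical frames. Her true growth rate, birth size and G1 length are the same for both programs, so any difference comes from the software. Here is how to proceed.

1. Give both programs the same pixel calibration, and pair their outputs by cell. Note any cells that either fails to outline, and compare scores on those both can measure.
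2. For each daughter and program, calculate ln(budding volume / birth volume).
3. Subtract the old program's value from the new one's, cell by cell.
4. Report the mean difference, which shows systematic offset, and the standard deviation of the differences, which shows how much disagreement varies among cells.
5. Plot each difference against the mean of its pair, separately for each strain. This shows whether the programs diverge more for the mutant or at low gains.
6. Overlay the outlines on the images with the largest disagreements to see which program follows the cell edge better.

Keep the ribosomal mutant in the set, since you will want to know how the software handles small cells, and run the volume-gain comparison as you describe it.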